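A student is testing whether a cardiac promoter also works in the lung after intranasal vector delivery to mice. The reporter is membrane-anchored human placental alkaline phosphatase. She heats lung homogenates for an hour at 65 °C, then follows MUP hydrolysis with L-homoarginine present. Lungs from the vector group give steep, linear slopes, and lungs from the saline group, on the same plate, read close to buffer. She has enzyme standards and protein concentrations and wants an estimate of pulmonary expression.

Fluorescence accumulates as active phosphatase molecules cleave substrate, so the rates from different enzymes add together. After removing the buffer slope, a well gives v = kP(R + B). Here k is the slope per unit of standard enzyme, P is the protein loaded, R is reporter per unit protein, and B is surviving native activity in equivalent units.

Dividing gives A = v/(kP) = R + B. Saline animals have no reporter, so their A estimates B, and mean R equals mean A for vector animals minus mean A for saline animals.

Attribution becomes difficult when B is large. That can happen in mouse kidney, where endogenous activity may persist through heating and L-homoarginine. These samples are lung, however, and their matched saline controls read near buffer. B has therefore been measured and is small.

The student should calculate the difference, attach a confidence interval based on variation among mice, and report it as reporter expression. The straightforward reading is correct: the promoter is active in lung with this capsid, route and dose.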